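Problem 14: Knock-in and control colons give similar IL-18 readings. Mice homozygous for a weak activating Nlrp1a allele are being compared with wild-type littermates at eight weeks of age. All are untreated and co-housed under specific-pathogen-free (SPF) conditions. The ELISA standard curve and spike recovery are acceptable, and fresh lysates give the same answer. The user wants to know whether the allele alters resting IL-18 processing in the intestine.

Likely cause: Resident microbes stimulate IL-18 in both genotypes, which can cover a modest contribution from the allele. Co-housing only makes that stimulation uniform. Record the result as inconclusive.

Remedy: Repeat the comparison in germ-free animals, where control IL-18 should be very low and allele-driven IL-18 may remain.

1. Test serum from current stock, as an elevation helps justify the expense.
2. Request transfer of heterozygous embryos into germ-free recipients, then intercross the offspring. Budget several months, and monitor sterility by culture and 16S PCR.
3. Harvest flushed, whole colon and ileum from both genotypes, germ-free and SPF, matched for age and sex.
4. Run all samples together and normalize to protein. For each segment, test whether the genotype difference is larger in germ-free than in SPF mice.
5. Confirm by blot that the mature 18 kDa band increases, since some kits also read precursor.

Cautions: Support for this remedy is narrow, so verify that germ-free controls read far below SPF controls. Antibiotics leave microbes behind and are an unvalidated substitute. Retain the SPF animals in case the allele requires microbial ligands.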